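A dish crowded with floating cells looks like a good harvest of blood progenitors, but in dog stem cell cultures that impression is wrong. Progenitors appear around day seven and can be gone by day nine, while red-lineage cells accumulate. Whether species or protocol sets this early schedule is unknown.

Equal RNA levels can deceive too. Blocking protein synthesis initially suppresses some stimulated genes, which later catch up, probably through stress signalling and loss of repressors. A late measurement suggests that they never needed new protein. In both cases, continuing change overwrites the state of interest.

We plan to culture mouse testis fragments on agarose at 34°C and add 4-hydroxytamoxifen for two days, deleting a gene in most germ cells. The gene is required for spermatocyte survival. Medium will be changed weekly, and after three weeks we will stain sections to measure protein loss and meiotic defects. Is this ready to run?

Here again, one distant endpoint follows a trigger, giving turnover time to hide the response.

| Part | Blood culture | Gene induction | Testis fragments |
|---|---|---|---|
| Early state | Progenitors | Suppressed RNA | Protein-negative spermatocytes |
| Later change | Progenitors vanish | RNA catches up | Deficient cells may die |
| Misleading remainder | Red-lineage cells | Normal-looking levels | Cells that escaped deletion |

The plan therefore risks understating both deletion and its consequences. Unlike a recovering transcript, a dead cell drops out of the measurement, so you need absolute counts as well as percentages.

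In living mice, spermatocytes can lose a protein within days without dividing, then die unreplaced. Whether fragments behave alike needs a pilot. Fix some at drug withdrawal and 2, 4, 6 and 8 days later, with drug-treated controls. Multiply spermatocytes per tubule by their negative fraction to estimate usable yield. Schedule the experiment for the first day when most are negative and counts remain near control values.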